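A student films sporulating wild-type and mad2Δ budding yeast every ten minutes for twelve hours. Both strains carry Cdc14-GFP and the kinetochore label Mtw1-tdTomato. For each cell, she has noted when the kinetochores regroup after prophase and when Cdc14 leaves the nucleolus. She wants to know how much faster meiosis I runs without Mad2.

**Can her endpoint stand for anaphase I?**
It cannot in the mutant. Unlike wild type or mad3Δ, mad2Δ and mad1Δ often release Cdc14 before kinetochores split at metaphase I, so she would overstate the acceleration.

**What should replace it?**
She should film Rec8-GFP versions of both strains and mark the first frame of abrupt, lasting loss of most Rec8.

**Is one duration per cell enough?**
No. She needs regrouping to splitting, which MAD2 deletion lengthens, and splitting to Rec8 loss, which it shortens. In a total, these changes offset each other.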